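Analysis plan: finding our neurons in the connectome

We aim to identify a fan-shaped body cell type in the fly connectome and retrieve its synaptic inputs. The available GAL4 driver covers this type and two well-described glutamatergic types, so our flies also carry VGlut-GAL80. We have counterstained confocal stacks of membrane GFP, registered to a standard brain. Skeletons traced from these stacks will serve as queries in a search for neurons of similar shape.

The natural first move is to skeletonize all the GFP, assuming that both glutamatergic types are gone. However, GAL80 can silence one group and leave another labeled even though both express VGlut. The query would then merge different neurons, and its best match could supply the wrong list of inputs.

We will therefore treat all three types as present until the images show otherwise. In each brain, we will identify labeled somata by position and marker staining, removing a type from consideration only when its cells demonstrably lack GFP.

Where glutamatergic cells remain labeled, we will trace their known arbors first. Leftover branches will form a provisional target skeleton. Stretches where labeled types run inseparably together will be omitted, since exclusion requires distinguishable anatomy.

Before accepting a match, we will confirm the skeleton, particularly its endpoints, with an independent, narrower driver whose somata we have also inventoried. Only then will we retrieve synaptic inputs. Any match that depends on an unconfirmed branch will be reported as unresolved.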